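A modeller naturally assumes that a receptor submitted alone to AlphaFold 3 has no partner. Yet the program can tuck a G protein-coupled receptor's own tail into its partner-binding cavity, probably pushing it toward the open shape.

A cell biologist likewise assumes that untreated wells are resting. But medium containing human platelet lysate can turn on interferon signalling in glioblastoma cells, probably shrinking the response to test compounds. Each supposed baseline comes with a stimulus built in.

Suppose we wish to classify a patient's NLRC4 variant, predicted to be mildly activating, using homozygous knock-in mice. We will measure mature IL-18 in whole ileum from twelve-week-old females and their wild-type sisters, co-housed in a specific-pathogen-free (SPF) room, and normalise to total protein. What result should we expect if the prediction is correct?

These controls also live with something that stimulates the measured pathway, and a small push is hard to detect in a pathway already running. Commensal microbes, like the tail and the lysate, supply that stimulus, inducing intestinal IL-18 in every mouse. Co-housing only makes it equal. Expect little or no difference, probably because this background hides the variant's contribution. An active variant could thus be labelled harmless.

To give the variant a fair test, compare germ-free littermates alongside the SPF groups. Without microbes, wild-type IL-18 almost vanishes, while mutation-driven IL-18 can remain. The evidence is limited to one line, and another variant might require microbial ligands. Assay all four groups together, confirm the drop in wild types, and test whether the mutant excess is larger germ-free. Report increased maturation only if blots show more of the cleaved 18 kDa form.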